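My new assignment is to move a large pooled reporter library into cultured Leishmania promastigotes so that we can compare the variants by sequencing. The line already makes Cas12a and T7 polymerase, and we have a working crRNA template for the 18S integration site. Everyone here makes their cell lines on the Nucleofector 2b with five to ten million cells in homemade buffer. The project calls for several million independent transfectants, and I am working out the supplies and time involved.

My first thought was to repeat our usual transfection, but cutting alone leaves me near one transfectant per 1,400–2,000 cells in Tb-BSF, going by L. mexicana. That means hundreds of pulses at least. The big remaining gains are the Lonza Basic Parasite Nucleofector kit, worth roughly 20-fold with the program unchanged, and tenfold more cells per cuvette.

So my cuvette count is variants × coverage ÷ (10⁸ × 0.01), or one per million transfectants, and I'll order double. I'll suspend 10⁸ washed cells in 100 µL of kit reagent and add 20 µL of heat-sterilized DNA containing 10 µg of linearized donor and 10 µg of crRNA template. That gets one X-001 pulse in the supplied cuvette, then 20–50 mL of medium. Donor selection starts six hours later, with Cas12a selection maintained.

That 1% is provisional, since the evidence is narrow and species differ. Early limiting dilutions of a pilot and the real pool will give my own rate, as −ln(empty fraction) ÷ cells plated per well. I'll keep every passage above variants × coverage and compare pool and plasmid sequencing.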